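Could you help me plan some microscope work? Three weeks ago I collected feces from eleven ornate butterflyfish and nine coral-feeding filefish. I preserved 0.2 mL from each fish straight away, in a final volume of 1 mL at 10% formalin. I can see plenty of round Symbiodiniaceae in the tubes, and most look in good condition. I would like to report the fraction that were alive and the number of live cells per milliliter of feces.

Score your existing tubes with trypan blue. Although formalin has now killed everything, symbionts that were alive when fixed reportedly still keep this dye out during a short stain. Good condition alone is unreliable, since dead cells can look normal.

Start with controls, because the evidence is narrow and may not cover your storage time. Fix healthy symbionts, heat-killed symbionts and a half-and-half mixture, hold them about as long as your samples, and process them identically. They should read brown, blue and roughly half of each. Settle for reporting intactness only if you cannot get them to separate.

Homogenize each sample for five seconds in a fume hood, then pass it through 120 µm and 20 µm mesh. Combine 60 µL of filtrate with 40 µL of 0.4% trypan blue for five minutes. Make eight hemocytometer counts with a 20× objective, tallying golden-brown and blue symbionts separately.

For each fish, the live fraction is brown/(brown + blue). Live density is the chamber concentration of brown cells × 5 × 5/3. Showing that the cells can grow would require fresh feces.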